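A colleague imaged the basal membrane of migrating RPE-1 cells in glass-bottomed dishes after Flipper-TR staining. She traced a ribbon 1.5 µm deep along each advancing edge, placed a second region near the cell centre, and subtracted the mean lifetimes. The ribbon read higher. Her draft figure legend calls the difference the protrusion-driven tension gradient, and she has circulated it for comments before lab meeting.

The legend is not yet supported, because a ribbon along a retracting or actin-arrested edge would also read high. Cells on glass have a long-lifetime border 1–2 µm wide, apparently from free membrane entering the optical section at about 0.25 ns above the adhered surface. Her ribbon sits squarely in it. With a true gradient of only around 0.2 ns overall, the border could contribute as much as the biology.

The existing images can be reanalysed. She should plot lifetime against edge distance d in 0.5 µm bins, separately for advancing and retracting sectors. The point where the pooled retracting curve reaches baseline sets the width to omit from both. She can then fit τ(d) = a − G·d out to about 10–12 µm. A steady front slope beside a flat rear would support her claim, though thin lamellipodia make the correction approximate.

If she prefers a simple difference, she can subtract matched front and rear regions, each 10 µm deep. Their borders roughly cancel, giving front–rear asymmetry.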